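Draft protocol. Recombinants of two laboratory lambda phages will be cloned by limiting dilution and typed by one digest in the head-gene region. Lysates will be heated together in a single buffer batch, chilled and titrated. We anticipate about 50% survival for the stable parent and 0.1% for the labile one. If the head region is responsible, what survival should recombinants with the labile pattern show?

Comments. Differences in magnesium could distort heat survival, but the common buffer removes that concern. The draft does, though, equate an endpoint culture and one marker with a pure genotype. Endpoint cultures can have several founders, and marker tests can miss minorities. After a harsh treatment, those minorities may account for nearly everything counted.

Pure recombinants should give about 0.1%. With a tenth of the particles carrying the stable region, you would get about 5%, and might invent a second stability gene.

Whether your lysates are mixed is unknown. Influenza reassortants cloned and typed like this can contain both parental segments in proportions that Sanger sequencing sees, probably from multiple founding particles, and often carry additional mutations. Add these steps before assigning the trait:

1. Sequence the lysates being heated and both parents, checking raw reads for mixed sites and new changes.
2. Measure your genotyping detection limit with known parental mixtures.
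3. Calculate the hidden fraction required, f = (observed − low)/(high − low), using linear survival values and the observation's lower confidence bound. Dismiss mixture only if f clearly exceeds that limit.
4. Plaque-purify unheated lysate again, then type and heat several subclones, together with recombinants from independent crosses.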